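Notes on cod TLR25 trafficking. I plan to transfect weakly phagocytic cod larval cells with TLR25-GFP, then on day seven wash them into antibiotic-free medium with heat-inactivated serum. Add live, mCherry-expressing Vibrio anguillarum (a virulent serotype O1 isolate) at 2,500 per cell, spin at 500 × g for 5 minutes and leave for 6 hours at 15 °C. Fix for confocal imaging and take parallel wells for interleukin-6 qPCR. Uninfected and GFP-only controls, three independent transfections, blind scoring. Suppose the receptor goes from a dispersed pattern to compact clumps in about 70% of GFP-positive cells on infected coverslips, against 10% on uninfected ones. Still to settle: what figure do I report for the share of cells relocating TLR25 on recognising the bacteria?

Let's follow the green signal from the cell to the percentage. By day seven, TLR25-GFP sits in internal membranes, so its pattern depends on the shape of the cell as well as on trafficking. We then add 2,500 live bacteria per cell and spin them into contact. The cells engulf few, the serum has lost its complement activity, and there is no antibiotic. V. anguillarum grows at 15 °C, so we should expect the dose to rise, perhaps severalfold, over six hours.

Where can the receptor go in that time? Recognition could gather it into endosomes. But virulent V. anguillarum damages membranes and rounds up fish cells, and a retracting cell packs its vesicles together, while an injured one may divert them into autophagic compartments. Both give us compact clumps. To account for the result, injury would need to affect roughly two thirds of the previously dispersed cells, which is entirely plausible at this exposure.

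Next we wash and fix. The worst affected cells float away, so our denominator becomes whichever green cells stayed attached. The 10% baseline comes from healthy cells, and soluble GFP can remain diffuse while membranes collapse, so neither control separates injury from recognition. Interleukin-6 cannot either, since damage and other receptors induce it, and the RNA also comes from untransfected cells.

So we have no figure to report for recognition, neither 70% nor the 60-point excess. We can say that 70% of remaining GFP-positive cells showed clumps, against 10% without infection, most likely largely through injury. To get the intended number, we should try roughly 1, 10 and 100 bacteria per cell for 30 minutes to two hours, with killed bacteria alongside. We should count cell loss, add a fixable viability dye and an unrelated membrane marker, and score selective TLR25 movement only in intact, spread cells.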